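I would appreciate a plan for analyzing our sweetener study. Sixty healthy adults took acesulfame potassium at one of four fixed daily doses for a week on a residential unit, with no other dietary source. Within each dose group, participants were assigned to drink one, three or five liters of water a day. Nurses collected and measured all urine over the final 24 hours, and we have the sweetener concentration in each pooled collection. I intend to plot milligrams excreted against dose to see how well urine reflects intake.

Go ahead with milligrams excreted, calculated as concentration times volume.

That conversion can disappoint when there is little dilution to remove, as with full-day collections from uniformly housed rats that drink similar quantities. There, error in the volume can outweigh the benefit, especially for lipophilic compounds whose concentrations may barely respond to flow.

Your participants, however, drank anywhere from one to five liters at the same dose. Their urine volumes should differ severalfold for real physiological reasons, far beyond the error of a supervised collection. Acesulfame is very water soluble and leaves largely unchanged in urine, so extra water spreads much the same mass through a larger volume. Raw concentration would mix up the drinking assignment with the intake you want to measure.

1. Review the nursing logs for missed voids, spills and collection times. Decide how to handle incomplete collections before looking at the fits.

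2. Confirm that the assay results lie within the quantifiable range. Pay particular attention to people who took the lowest dose and drank the most water.

3. Multiply each concentration in milligrams per liter by the 24-hour volume in liters. Express dose and excretion on the same chemical basis, either both as the potassium salt or both as acesulfame.

4. Plot daily amount against daily dose and fit a regression. Inspect the residuals for curvature, and use weighting or logarithms if the spread grows with dose.

5. Mark the three water assignments on the plot. They should fall around a common line, which you can examine by adding water assignment to the model.

6. Report the slope with its confidence interval, the R², the rank correlation and the overlap between adjacent doses. Include prediction intervals so readers can see how much individuals vary.

You can also divide each daily amount by the daily dose to report urinary recovery, which requires amounts in any case.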